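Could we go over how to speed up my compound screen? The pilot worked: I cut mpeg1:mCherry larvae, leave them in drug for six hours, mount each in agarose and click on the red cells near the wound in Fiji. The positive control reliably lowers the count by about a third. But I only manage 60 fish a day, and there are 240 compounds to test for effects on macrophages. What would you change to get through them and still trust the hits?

I'd drop the agarose mounting and hand counting, and add a neutrophil reporter. Fixing at six hours separates treatment from imaging and should make 200 to 300 fish a day realistic.

- Cross to mpx:GFP. The common mpeg1:mCherry allele, gl23, also labels some neutrophils, enough at six hours for a neutrophil inhibitor to look like a macrophage hit.
- Cut in timed batches and array into multiwell plates, typically at 10 µM with matched DMSO at 1% or less.
- Fix in 4% PFA overnight at 4°C, avoiding methanol, and take two-channel stacks in glass-bottom plates at 10x. If either colour fades too much, image live in tricaine in staggered batches.
- Count within 200 µm of the cut using a Fiji Find Maxima macro, checked against manual counts. Score red cells evenly filled with GFP as neutrophils and the rest as macrophages.
- Start with about 12 larvae per compound, adjusted for your pilot's variability. Put vehicle and positive controls on every plate and repeat plates where they fail to separate. Allow three to four weeks.
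- Retest the best 10 to 15% blind, with fresh compound, three doses and 20 larvae per dose from new clutches. Exclude doses that impair circulation or cause visible damage.

For confirmed hits, count macrophages away from the wound to distinguish reduced recruitment from cell loss. If you can't get mpx:GFP, check with mfap4 and mpx HCR that the cells responding are macrophages.

Before starting, run one plate of alternating vehicle and positive control to confirm that the faster method still detects the one-third drop. If it disappears once neutrophils are excluded, you need a different positive control.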